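When does a label stop identifying its target? In flies, a genetic tool meant to activate brain neurons can also reach the nerve cord. A fall in sleep after stimulation is then attributed to the brain, although cord cells probably cause it.

In surgically injured zebrafish hearts, blocking regeneration with an inhibitor increases cells bearing a mammalian marker of activated fibroblasts. Yet they lack a separate label for those connective tissue cells. In each case, the label reaches populations beyond its supposed target.

**Worked case.**

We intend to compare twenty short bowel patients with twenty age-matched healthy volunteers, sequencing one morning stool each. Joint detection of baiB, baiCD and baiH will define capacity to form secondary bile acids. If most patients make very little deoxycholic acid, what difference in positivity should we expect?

The definition presumes that nothing else in a changed community bears these tags. Bacteria with homologous enzymes probably do, much like the cord neurons and heart cells. All three genes, plus baiA and baiF, can be present in short bowel samples that almost lack secondary bile acids. Both groups may thus score nearly all positive, hiding a real deficit.

The better discriminator, on slender evidence, is baiE. Base positivity on two independent fragments of it, with baiG and baiI as optional support. Guard against false negatives with references spanning Clostridium scindens, Oscillospiraceae, Dorea and Eubacterium c-25. Begin at 80% identity over 30 residues, because simply loosening the search can recruit baiE-like genes from outside complete operons.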